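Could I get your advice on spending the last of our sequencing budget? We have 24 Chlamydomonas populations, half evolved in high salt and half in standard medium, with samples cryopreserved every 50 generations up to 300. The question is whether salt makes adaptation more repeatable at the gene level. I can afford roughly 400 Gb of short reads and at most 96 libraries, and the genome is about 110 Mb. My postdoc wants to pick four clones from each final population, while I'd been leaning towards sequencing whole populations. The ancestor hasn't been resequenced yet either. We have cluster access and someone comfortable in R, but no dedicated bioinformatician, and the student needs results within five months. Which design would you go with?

I'd sequence the 24 final populations whole, plus the ancestor. Your unit of replication is the population, and pooling shows which genes rose to high frequency in each. Four clones would miss a mutation at 20% frequency about 40% of the time, and would use all 96 libraries, leaving none for the ancestor.

Request paired 150 bp reads at about 130-fold raw coverage per population (343 Gb), and two ancestor libraries at 100-fold each (22 Gb). That leaves about 35 Gb for repeats. Use the actual founding stock, since lab strains differ considerably from the reference. Ask for PCR-free libraries because the genome is GC-rich, and mix treatments across extraction batches. Keep regrowth after thawing brief, and check for bacteria, which can consume many of your reads. Leave the intermediate samples frozen for later amplicon sequencing of interesting genes.

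Map with BWA-MEM, call with a frequency-aware caller such as LoFreq, and annotate with SnpEff. Remove ancestral variants and mask repeats, then keep protein-altering mutations above 10% frequency with support on both strands. Be suspicious of identical variants in many populations, which usually indicate artefacts, standing variation or cross-contamination. In R, compare mean pairwise Jaccard similarity between treatments by permuting population labels, and repeat at a 25% cutoff. Account for mutation counts too, because the controls may have few hits after 300 generations.

Endpoints alone can't separate lasting mutations from short-lived ones, which can pass either cutoff and lower similarity by adding unshared genes. Adding a second time point would halve your depth, so I'd accept that limit and describe the result as similarity at generation 300. If the less similar treatment has many more unshared mutations, look for them in the generation 250 samples by amplicon sequencing before claiming a lasting difference, bearing in mind that late adaptive mutations may be missing there too.

Your postdoc's approach is better if you need to know which mutations occur together, want genotyped strains to phenotype, or particularly care about transposon insertions. Haploid clones are also easier to call. In that case, take three per population plus the ancestor at 40-fold, about 320 Gb. If the founders were genetically diverse or mated, stay with pools and compare allele frequency changes.

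Allow about a month for DNA, up to two for sequencing and two for analysis. Have the student get the pipeline working on public Chlamydomonas reads while the samples are away.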